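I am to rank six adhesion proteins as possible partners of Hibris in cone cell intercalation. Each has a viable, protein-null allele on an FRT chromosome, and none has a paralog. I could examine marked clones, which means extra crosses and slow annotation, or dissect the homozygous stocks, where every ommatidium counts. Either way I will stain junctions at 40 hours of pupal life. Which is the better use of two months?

Cover by a related gene is the standard fear in a screen like this, but these six have no paralogs to provide it.

I am more struck by the nature of the readout. One contact shrinks so that another can grow, and the outcome may depend on how adhesion compares from cell to cell. Subtract the same thing from everyone and the comparison may come out as before.

Hibris itself probably behaves like that. Knockdown across the quartet does little, while knockdown in the anterior and posterior cells causes failures. A true partner might well share the trait. The homozygous stocks would then give me plenty of normal ommatidia, and I would rank the best candidate last.

So I will spend the time on small clones, keeping a few homozygotes for comparison. I need six genotypes per ommatidium, because the two primary pigment cells can matter even though they only surround the exchange. I will bin clusters by whether the mutant cells lose contact, gain it or enclose the group, and by one versus both of each pair. Pooling would bury a sensitive class under indifferent ones.

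For each bin I will divide defective clusters by clusters scored, with wild-type clusters in the same retinas as the baseline. Candidates will go to the top if their sensitive positions fit both their own localization and the hibris mosaic pattern.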